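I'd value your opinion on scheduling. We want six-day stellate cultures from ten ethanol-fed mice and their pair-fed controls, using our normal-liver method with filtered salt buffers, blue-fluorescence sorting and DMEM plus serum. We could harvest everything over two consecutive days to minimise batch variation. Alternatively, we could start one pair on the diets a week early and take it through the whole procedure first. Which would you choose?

What matters to me is that your method comes from animals whose organs can be presumed clean. A treatment that makes the intestine leaky may undo that presumption. Organisms then travel into the preparation within the tissue, and the same failure can recur in every treated animal, however careful the operator.

This is the probable explanation for a problem with mice fed a choline-deficient, amino acid-defined, high-fat diet, whose liver cultures can be uniformly contaminated while chow cultures remain clear. Ethanol also weakens the gut barrier, although I can't say that your cultures will suffer. If they do, the two-day schedule could use up the cohort before you knew.

Send one pair ahead. Use its sort to look at green fluorescence as well, since the high-fat model yields fragile, apparently stellate cells that glow green and hold abundant droplets despite fibrosis. Plate a buffer-only well, check everything daily, and freeze some liver for 16S qPCR. Bacteria in the blank would point to reagents or handling, whereas bacteria in the ethanol preparation alone would point to the liver.

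If you see the latter, supplement the digestion, wash, gradient, staining and sorting buffers with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Carry antibiotics into culture, and treat the pair-fed controls alike.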